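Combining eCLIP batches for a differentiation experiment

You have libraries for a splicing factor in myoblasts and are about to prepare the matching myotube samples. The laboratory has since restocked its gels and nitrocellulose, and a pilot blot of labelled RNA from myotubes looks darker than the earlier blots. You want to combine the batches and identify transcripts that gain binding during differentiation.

Run equal crosslinked and non-crosslinked samples on both the old and new membrane products first. Darker lanes can reflect retained non-crosslinked RNA, often about a tenth of the signal and sometimes a fifth or more, even on low-contamination products. Estimate this fraction as non-crosslinked divided by crosslinked intensity, using background-subtracted excision regions from one unsaturated exposure. Retention usually leaves enrichment profiles largely intact, so keep your earlier libraries. If the products differ, sequence one sample on both, and combine batches if enrichment over size-matched input agrees about as well as replicates do.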